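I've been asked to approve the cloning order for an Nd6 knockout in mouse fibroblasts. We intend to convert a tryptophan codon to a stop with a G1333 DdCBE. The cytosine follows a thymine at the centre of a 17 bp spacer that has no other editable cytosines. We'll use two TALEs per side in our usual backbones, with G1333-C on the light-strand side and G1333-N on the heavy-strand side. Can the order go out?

Bystander edits in the spacer would be most people's concern, but this one offers nothing else to edit. What holds my attention is that we're reusing a fixed arrangement of two different enzyme fragments. Such an arrangement probably points the assembled enzyme towards one face of its substrate, so a layout that suits one target can be backwards for another.

Which strand do I need, then? Tryptophan becomes a stop through an edit on the noncoding strand. For most mouse mitochondrial genes that is the heavy strand, but Nd6 runs the other way, so my cytosine is on the light strand. Our backbones would put G1333-C on the TALE recognising that very strand, which is the less effective choice. All four pairings would share the handicap, and I might blame the TALEs and order more.

I'll change the order so that both heavy-strand TALEs get G1333-C and both light-strand TALEs get G1333-N. There is less evidence for light-strand targets, so I'll keep one reciprocal pair and sequence sorted cells after a week. Then I'll compare the four pairings in the better orientation by whole mitochondrial sequencing. If the winner's off-target editing is well above that of untreated cells, I'll lower its expression with a hammerhead ribozyme after the stop codon, T2A linkage or both, and recheck the Nd6 edit.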